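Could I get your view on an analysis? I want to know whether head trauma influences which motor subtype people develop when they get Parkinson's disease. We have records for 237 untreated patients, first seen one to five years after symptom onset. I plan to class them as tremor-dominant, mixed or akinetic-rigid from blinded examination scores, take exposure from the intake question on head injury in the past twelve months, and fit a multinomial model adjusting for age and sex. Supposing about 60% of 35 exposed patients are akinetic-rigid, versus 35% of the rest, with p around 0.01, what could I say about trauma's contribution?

The thing to check is where your exposure window falls relative to the disease. Patients arrive one to five years after symptom onset, and the intake question covers only the preceding twelve months. Essentially every injury it records therefore happened after motor symptoms began, and longer still after the underlying degeneration started. The question also leaves anyone with a serious injury ten years earlier in your unexposed group.

That timing makes reverse causation a strong explanation. Untreated akinetic-rigid patients tend to have more gait difficulty and slower protective reactions than tremor-dominant patients, so they are more likely to fall and hit their heads. The difference needn't be extreme. Your figures imply about 21 injured among 92 akinetic-rigid patients, or 23%, against 14 among 145 others, or 10%. A little over twice the injury risk would produce the whole result, which is quite plausible from falls alone. Blinded scoring and adjustment for age and sex do nothing to remove this.

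An injury could conceivably worsen rigidity or gait and shift someone's classification by intake. However, that concerns the course of existing disease, and a single examination cannot separate it from the motor problem causing the injury. Adjusting for current balance scores wouldn't rescue the analysis, since those overlap with your outcome.

You could say that recent head injury is associated with akinetic-rigid presentation, with a crude odds ratio of about 2.8, most likely because those patients fall more. You could not say that trauma contributes to which subtype develops. For that, you need dated lifetime injury histories, ideally checked against medical records, counting only injuries well before onset. I would exclude at least the five years before first symptoms, try ten as a sensitivity analysis, and examine injuries unrelated to falls separately. If the intake question is all you have, reframe this as a study of injury risk by subtype.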